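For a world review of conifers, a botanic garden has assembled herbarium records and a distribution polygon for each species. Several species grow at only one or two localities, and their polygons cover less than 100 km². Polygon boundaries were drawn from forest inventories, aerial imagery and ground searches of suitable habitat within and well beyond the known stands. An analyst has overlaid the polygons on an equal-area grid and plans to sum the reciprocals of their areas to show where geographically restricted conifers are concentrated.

A species known from a single locality usually has a larger range than its record suggests, unless people have searched for it elsewhere. This is why inverse-area scores mislead in poorly collected groups. Small buffers stand in for unknown ranges, and their enormous weights mark the places collectors visited. The remedy in that case is to add a constant of tens of thousands of square kilometers to every area.

The conifer polygons rest on inventories and searches extending well beyond the known stands. A tree with one locality in this dataset has good evidence of being confined there, so the analyst's plan is appropriate.

Give each species the weight 1/A, where A is its polygon area, and total the weights of the species present in each cell. Then outline the highest-scoring land, for example the top tenth. A conifer occupying 100 km² will count a hundred times as much per cell as one occupying 10,000 km², as intended. Adding 60,000 km² to both areas would make them nearly equal and discard sound field knowledge.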